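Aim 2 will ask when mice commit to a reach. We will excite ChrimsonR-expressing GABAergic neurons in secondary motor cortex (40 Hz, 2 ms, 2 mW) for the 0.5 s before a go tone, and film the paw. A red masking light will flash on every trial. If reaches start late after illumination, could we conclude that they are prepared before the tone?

Review: Distraction by the laser is the obvious objection, but the mask deals with it.

My concern is that the measurement begins at the instant the perturbation is assumed to end. Living circuits need not recover on the schedule of their molecular parts, and an effect that outlasts its trigger looks like a consequence of something earlier. A cortex still suppressed at the tone could delay the reach even if nothing were prepared beforehand, so the proposed conclusion would not follow.

With this method, fast trains can leave inhibition for much longer than opsin and synaptic kinetics suggest. The cause is unknown. About 10 Hz at your pulse width and power can be enough for full silencing. Please add awake optrode recordings at 5, 10, 20 and 40 Hz, adopt the lowest rate that silences nearly completely, and show that recovery is brief relative to the reaction time. Do not export that rate to other regions, as the superior colliculus needs about 20 Hz.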